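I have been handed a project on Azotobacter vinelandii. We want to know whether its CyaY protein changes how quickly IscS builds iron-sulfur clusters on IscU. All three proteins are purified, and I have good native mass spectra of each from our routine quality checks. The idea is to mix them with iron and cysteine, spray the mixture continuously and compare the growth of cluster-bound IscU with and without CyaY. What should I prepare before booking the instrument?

Whatever I spray from is also my reaction medium. Our routine buffer is ammonium acetate, which inhibits IscS-driven assembly, so those good spectra tell me nothing about activity. Sluggish sulfur delivery could hide an effect of CyaY.

I will exchange everything into deoxygenated 200 mM ammonium formate, pH 8.0, below 2 ppm oxygen. Each reaction needs 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last. I must resist adding more enzyme, since that piles up +32 Da sulfur adducts.

Formate also slows assembly somewhat, so cuvettes come first. I will follow 456 nm anaerobically in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, dividing absorbance by IscU concentration and path length. The ratio of initial slopes estimates the penalty. I cannot assume CyaY behaves alike in both buffers, so I will test that too.

Then I can infuse fresh reactions for 25–30 minutes, note the dead time and check the cluster-bound fraction against my optical curves. I will report only relative rates within formate.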